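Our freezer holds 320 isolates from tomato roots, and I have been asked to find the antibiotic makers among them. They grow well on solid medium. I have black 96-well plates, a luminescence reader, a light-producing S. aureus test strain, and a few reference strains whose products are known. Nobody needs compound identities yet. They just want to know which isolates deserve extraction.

My biggest decision is how to add the reporter. An agar overlay is tempting, but hydrophobic antibiotics seem to travel badly through it, leaving live cells around the wall. The reader totals everything, and even a hundredth of the normal glow is far above background. I'll use broth, accepting perhaps tenfold less light.

First I'll grow the isolates in triplicate on 100 µL of agar per well, humidified at 30°C for seven days, keeping a reporter-free replica for recovery.

On assay day I'll subculture the overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4, adjust it to 5 × 10^7 CFU/mL, and dilute that 1:100 in nutrient broth. Each well gets 100 µL. My controls will be reporter alone, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer. The plates go back to 30°C, humidified, for readings at 24 and 48 hours.

Percent inhibition won't help, because nonproducers can push the light either way. A hit must be at or below the blank mean plus four blank standard deviations. Loosening that would mostly admit fast-growing competitors.

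This approach has been validated with only two reporters in one laboratory, so I need to see my reference strains classified correctly. I also want Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). I'll image a plate for bright rims and be wary of borderline hits that don't repeat. A serial dilution of the reporter will tell me how many live cells could hide below my cutoff.

Finally, I'll check hits for strong acidification and retest them for inhibition zones. Those without zones could be competitors or make poorly diffusing compounds, so I'll try their extracts in broth. My report will say that the shortlist is unranked and misses weak producers.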